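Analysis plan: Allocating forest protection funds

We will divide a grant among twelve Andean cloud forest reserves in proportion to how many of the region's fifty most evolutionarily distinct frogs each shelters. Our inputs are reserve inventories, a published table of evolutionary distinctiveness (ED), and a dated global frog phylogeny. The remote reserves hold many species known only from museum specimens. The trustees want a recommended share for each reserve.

Unsequenced frogs carry imputed scores, which run high or low depending on the method, so ranking them alongside tree-derived scores could misfund remote reserves. We will therefore sample complete dated trees, fixing the molecular topology and placing missing species within their genus or family. ED will be the root-to-tip sum of each branch's length divided by its descendant species count. Median ED, filtered regionally afterwards, will determine the fifty and hence the shares. Because evidence on imputation bias is mixed, we will check median log(published/recalculated) for each score type.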